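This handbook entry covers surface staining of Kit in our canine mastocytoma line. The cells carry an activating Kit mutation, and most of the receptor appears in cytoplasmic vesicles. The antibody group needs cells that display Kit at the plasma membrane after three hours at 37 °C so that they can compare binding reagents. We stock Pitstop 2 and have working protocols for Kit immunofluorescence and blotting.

1. Plan to close two uptake routes. Blocking clathrin alone appears to divert active Kit into filipin-sensitive uptake, which depletes it within about three hours.
2. Dissolve Pitstop 2 and filipin in DMSO. Make the filipin fresh and shield it from light, because it is unstable.
3. Prepare vehicle, Pitstop 2, filipin and combination wells for both imaging and lysis. The single drugs reveal what each does independently.
4. Use 50 µM Pitstop 2 and 1 µg/mL filipin for three hours. Add them simultaneously to the combination wells so that neither route stays open.
5. Fix one set in 4% paraformaldehyde for 20 minutes, permeabilise and stain to locate Kit.
6. Blot the other set, because staining can conceal receptor loss. Divide mature Kit (about 160 kDa, above the 145 kDa immature band) by PI3K p85.
7. Release cells only when Kit outlines the membrane and this ratio remains near the vehicle value, since binding comparisons depend on both location and amount.

Evidence for rescue is thin and laboratories report mixed results, so complete this check before relying on it in dog cells.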